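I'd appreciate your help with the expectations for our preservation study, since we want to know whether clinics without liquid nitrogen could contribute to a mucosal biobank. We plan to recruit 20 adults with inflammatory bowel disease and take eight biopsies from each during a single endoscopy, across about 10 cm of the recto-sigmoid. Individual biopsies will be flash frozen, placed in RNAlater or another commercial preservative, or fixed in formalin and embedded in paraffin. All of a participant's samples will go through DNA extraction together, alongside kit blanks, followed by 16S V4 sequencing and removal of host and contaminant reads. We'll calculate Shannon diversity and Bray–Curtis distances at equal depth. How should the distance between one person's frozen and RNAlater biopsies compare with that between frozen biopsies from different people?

Each person carries a distinctive mucosal community, while RNAlater preserves bacterial DNA well and usually shifts its measured composition only modestly. Biopsy position could add variation, but communities within 10 cm of recto-sigmoid are generally much more alike than those of different people, even with patchy inflammation. Location will contribute a little to the paired distance without plausibly reversing your comparison. Extracting each participant's samples together also limits technical differences within pairs.

Expect the Bray–Curtis distance between one person's frozen and RNAlater biopsies to be clearly smaller than that between different people's frozen biopsies. Samples should cluster by participant, which would support RNAlater collection at clinics without liquid nitrogen.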